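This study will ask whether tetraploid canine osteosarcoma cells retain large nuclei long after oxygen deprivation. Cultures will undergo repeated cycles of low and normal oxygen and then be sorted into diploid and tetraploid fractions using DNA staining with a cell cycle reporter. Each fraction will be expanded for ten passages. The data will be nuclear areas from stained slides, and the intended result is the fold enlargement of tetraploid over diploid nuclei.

The denominator will be passage-ten diploids sorted from a parallel culture kept in normal oxygen throughout. That culture will also supply unexposed tetraploids, so that exposure can be distinguished from ploidy.

Sibling diploids could understate the result. In the human Ewing sarcoma line SK-ES-1, diploids isolated after severe hypoxia go from normal to enlarged nuclei over 6–10 passages, for unknown reasons, whereas unexposed diploids remain unchanged. Whether canine cells or cycling oxygen produce this shift is not established, so we will test for it.

All four fractions will be measured beside the parental line immediately after sorting and at passage ten. For each independent sort, we will divide each fraction's median nuclear area by the parental median, then compare its late value with its early one.

If neither diploid fraction changes, the analysis will proceed with the unexposed denominator. If both change, it will pause for a review of culture, sorting and imaging. If enlargement appears in the exposed diploids alone, we will measure their DNA content and report them as a treated group, excluding them from use as a diploid control.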